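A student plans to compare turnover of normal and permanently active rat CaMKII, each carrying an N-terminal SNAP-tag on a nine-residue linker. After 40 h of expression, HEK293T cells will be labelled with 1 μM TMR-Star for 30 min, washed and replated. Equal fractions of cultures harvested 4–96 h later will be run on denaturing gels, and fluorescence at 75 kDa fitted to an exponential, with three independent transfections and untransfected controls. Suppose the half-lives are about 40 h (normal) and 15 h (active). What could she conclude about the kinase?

The obvious reading is that the active kinase is degraded faster, since only protein present during the pulse is fluorescent. Cell division could undo this: HEK293T cells double roughly daily, so label per cell falls even without degradation, and unequal growth could mimic unequal turnover. That would matter if she loaded equal amounts of protein. However, she loads equal fractions of each culture, and division leaves the culture's total label unchanged. Both constructs also share the same tag, linker and handling. The obvious reading therefore holds: in these cells, permanently active CaMKII turns over about 2.7 times as fast as the normal form, consistent with activation shortening the kinase's lifetime.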